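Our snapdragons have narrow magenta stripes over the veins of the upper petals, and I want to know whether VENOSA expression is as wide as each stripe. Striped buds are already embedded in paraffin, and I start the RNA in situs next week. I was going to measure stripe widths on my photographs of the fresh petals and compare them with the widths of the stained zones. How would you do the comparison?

Photograph the stripes in the sections themselves, before removing the paraffin. Snapdragon magenta can survive embedding but disappears during dewaxing and hybridization, while widths from fresh petals transfer poorly to shrunken slices.

Image every dried, unstained section in brightfield at fixed settings, and confirm that the stripes show before proceeding. After hybridization, photograph the same fields, align them by cell outlines and veins, and compare independently marked edges.

Evidence for retention is qualitative, so try one section first, check fine offsets against fresh tissue, and keep your petal photographs as a backup.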